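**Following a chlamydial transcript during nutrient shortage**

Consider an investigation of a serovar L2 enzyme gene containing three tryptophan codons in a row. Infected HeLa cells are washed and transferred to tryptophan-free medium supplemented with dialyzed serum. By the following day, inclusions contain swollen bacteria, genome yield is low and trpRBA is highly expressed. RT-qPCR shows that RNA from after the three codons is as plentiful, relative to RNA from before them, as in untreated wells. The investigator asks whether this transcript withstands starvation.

The telling detail is that tryptophan was removed only from the medium. Host cells may still supply enough to keep some bacterial tRNA charged. Although that mechanism is inferred, the practical consequence matters: persistence and approximately 100-fold trpRBA induction can coexist with an absence of the ytgCR polarity that harsher starvation produces. A negative result therefore requires both a stronger treatment and a control that reports polarity.

Begin by repeating the experiment with 120 µM indolmycin from hour 8 to hour 28 of infection. This inhibitor of tRNA charging competes with tryptophan, so supply it in tryptophan-free medium. Include that medium with vehicle, as well as replete wells. For confirmation, induce host tryptophan breakdown with interferon-gamma. The 0.5 ng/mL dose suitable for HEp-2 cells needs titration, along with its timing, in other lines.

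Next, establish that ytgD:ytgA has fallen. The comparison must be against control wells, where ytgD is already at least fivefold below ytgA. Because an operon can become polar without a given gene doing so, the indolmycin arm is always retained.

Then measure the target with intragenic amplicons on each side of the codons, using primers of 95–105% efficiency. Compare 2^(Ct5′ − Ct3′) among treatments. Comparable amplicon pairs in groEL_1, which encodes no tryptophan, and ompA, which encodes several but none in succession, test specificity. Prolonged starvation can affect ompA, so choose the minimum exposure that shifts the positive control.

Finally, examine Rho dependence by including bicyclomycin at 25 µg/mL during the closing four hours. Restored ytgD:ytgA verifies drug action, but an unrescued target does not exclude termination.

The distinction between treatments has limited support, confined to ytgCR in L2, and the parallel arms test it for each new gene. Some triple-tryptophan genes stay unaffected even by harsh starvation. Where a ratio does decline, either termination or degradation may be responsible, and implicating particular codons requires mutation.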